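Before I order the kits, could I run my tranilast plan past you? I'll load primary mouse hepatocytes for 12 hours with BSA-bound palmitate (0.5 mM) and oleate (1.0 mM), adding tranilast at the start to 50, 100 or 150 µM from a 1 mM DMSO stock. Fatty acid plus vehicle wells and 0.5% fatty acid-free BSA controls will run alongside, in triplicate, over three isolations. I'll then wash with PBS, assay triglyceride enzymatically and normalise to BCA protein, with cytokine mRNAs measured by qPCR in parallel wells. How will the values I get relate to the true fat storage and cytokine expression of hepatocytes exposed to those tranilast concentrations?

The dilution determines what these cells will experience. Reaching 50, 100 and 150 µM from a 1 mM stock requires dilutions of 1 in 20, 1 in 10 and about 1 in 6.7, giving 5%, 10% and 15% DMSO. Hepatocyte experiments normally use about 0.1–0.5%, and even specialised maintenance media contain only around 2%. The planned levels are roughly 0.7–2.1 M. Over 12 hours, 5% is likely to disturb lipid metabolism and transcription substantially, while 10–15% is likely to cause extensive membrane damage, detachment and death.

Vehicle wells cannot repair this. A single vehicle concentration would match only one dose, and even individually matched vehicles would measure tranilast's effect in solvent-injured cells. The PBS wash would remove detached cells, leaving triglyceride per unit protein to describe a selected remnant, with an unreliable ratio where little protein remains. Cytokine transcripts could rise with stress or fall as transcription fails, and reference genes could shift too.

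Tranilast itself might also injure the cells at these concentrations, but that is a much smaller concern. The range is commonly used in culture, and albumin binding will lower the free concentration. Any such toxicity would be overwhelmed here by the solvent.

As planned, the values will mainly reflect DMSO injury and will not represent fat storage or cytokine expression at those tranilast concentrations. Total triglyceride recovered will probably fall with dose, potentially resembling a drug benefit, while normalised values and mRNAs may move either way. The fix is a stock of about 100 mM, equivalent to roughly 33 mg/mL, checked for complete dissolution. This gives 0.05%, 0.10% and 0.15% DMSO, and every well, including the BSA controls, should be brought to 0.15%. With that change and a parallel viability measurement such as LDH release, the planned kits are suitable.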